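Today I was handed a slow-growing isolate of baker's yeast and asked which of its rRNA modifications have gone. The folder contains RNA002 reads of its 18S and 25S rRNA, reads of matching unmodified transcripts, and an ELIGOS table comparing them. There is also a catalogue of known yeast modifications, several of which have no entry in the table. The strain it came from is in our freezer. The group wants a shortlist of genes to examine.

Subtracting the table from the catalogue would mix real losses with sites this pipeline never sees. Sorting by chemistry would not rescue me. In E. coli, it normally calls 23S m6A2030 and misses m6A1618, although the modification is identical. That pattern does not transfer to yeast, and results vary between labs, so I must check each position here.

First, and most importantly, I will sequence the parent and process it identically, with the same chemistry, basecaller and transcript controls. Its calls determine which absences can mean anything.

Second, I will start with an odds ratio of at least 2.5 and an adjusted P of at most 0.00001. The odds ratio is the native error-to-correct ratio divided by the transcript's. I will tune both cutoffs on known sites in the parent and apply them to both strains.

Third, I will look about five nucleotides either side of each site, because modifications disturb their neighbours. An adjacent call does not establish a new site, even if two programs agree.

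Fourth, I will sort the isolate's uncalled sites. Those also uncalled in the parent, or poorly covered, are undetermined and need another technique, such as mass spectrometry. Those called in the parent and well covered in the isolate are candidate losses or reductions.

Fifth, I will compare each candidate's error rates directly. A transcript-like rate supports loss, an intermediate one suggests partial modification, and a parent-like one suggests a threshold artefact. These rates will not give me exact modified fractions.

Finally, I will examine the responsible gene and its promoter, remembering that many yeast sites are specified by a guide snoRNA. I will confirm candidates with a site-specific assay such as oligonucleotide mass spectrometry, ideally alongside knockout and complemented controls.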